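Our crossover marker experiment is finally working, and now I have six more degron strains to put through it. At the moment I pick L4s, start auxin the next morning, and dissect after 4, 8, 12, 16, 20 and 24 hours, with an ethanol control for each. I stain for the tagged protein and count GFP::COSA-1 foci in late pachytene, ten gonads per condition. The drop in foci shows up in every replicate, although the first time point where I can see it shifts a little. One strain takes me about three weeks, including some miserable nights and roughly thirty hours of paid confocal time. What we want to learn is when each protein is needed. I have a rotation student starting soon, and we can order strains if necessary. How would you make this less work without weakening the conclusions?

I'd screen all six at 8 and 24 hours, with ethanol controls at 24 only, then add points around each transition. Extend negatives to 48 hours, since 24 reaches back only to about mid-pachytene. Replicate the informative points three times with matched controls, since your shifting onset suggests that four-hour spacing throughout adds little.

Stagger the auxin starts and dissect everything together, which matches ages and removes the nights. For a 5 pm dissection, start at 5 pm the day before and 9 am.

Count foci on a widefield scope if it matches the confocal on existing slides. Keep the depletion stain, because slow degradation can mimic an earlier requirement. Nuclei slow as they advance, so convert delays into stages using roughly 0.6 rows per hour in late pachytene, 0.8 in mid-pachytene and one earlier, at 20°C. If a stage call is close, check the local rate by photoconverting Dendra2::H2B.

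Have the student score coded images from your finished strain first, and include a TIR1-only auxin control.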